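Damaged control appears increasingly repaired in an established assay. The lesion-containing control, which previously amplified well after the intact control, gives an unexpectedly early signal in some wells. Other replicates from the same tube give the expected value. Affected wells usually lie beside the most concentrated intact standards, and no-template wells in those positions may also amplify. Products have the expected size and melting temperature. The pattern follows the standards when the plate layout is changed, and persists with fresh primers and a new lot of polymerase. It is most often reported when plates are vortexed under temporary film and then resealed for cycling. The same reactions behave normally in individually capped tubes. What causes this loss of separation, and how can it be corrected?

The likeliest cause is carryover of intact standard between wells during vortexing or removal of the temporary film. Intact template amplifies much more readily than damaged template, so a tiny droplet can dominate a neighboring reaction and mimic repair. It yields the same product, which explains the normal size and melting temperature.

Mix the master mix and templates in capped tubes before dispensing, or pipette gently in the wells with filter tips. Add the standards last, from dilute to concentrated. Apply the final optical seal once, press around every well, and spin for about a minute at 1,000 g. Separate standards from damaged samples with an empty column, and omit the highest standard if the working range allows.

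To confirm, surround the top standard with damaged controls and no-template wells on two plates. Vortex and reseal one, and seal the other only once, without vortexing. Early signals confined to the first plate implicate that handling. If both are affected, check for splashing during loading and for a poor final seal, often revealed by volume loss. Individually capped tubes are a reliable fallback.

Repeat affected runs rather than subtracting the blank signal, because transfer varies between wells. Keep one no-template well beside the top standard routinely, where it is most likely to catch a recurrence.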